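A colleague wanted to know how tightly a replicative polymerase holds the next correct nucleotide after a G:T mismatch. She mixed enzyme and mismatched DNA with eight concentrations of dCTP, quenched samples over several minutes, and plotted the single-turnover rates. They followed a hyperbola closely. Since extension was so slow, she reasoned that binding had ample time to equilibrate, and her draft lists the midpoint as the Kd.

On review, that value should be labelled Km. Even with slow chemistry and an excellent fit, the midpoint can exceed the net Kd severalfold to roughly tenfold, possibly because a second, weakly bound nucleotide speeds incorporation. Evidence for this is narrow, so she should check her own enzyme. She should block chemistry with a dideoxy primer and titrate dCTP against a fluorescent reporter of closure, starting far below the midpoint. Because that primer may alter binding, she should also collect stopped-flow traces with both primers and fit everything together with her quench data.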